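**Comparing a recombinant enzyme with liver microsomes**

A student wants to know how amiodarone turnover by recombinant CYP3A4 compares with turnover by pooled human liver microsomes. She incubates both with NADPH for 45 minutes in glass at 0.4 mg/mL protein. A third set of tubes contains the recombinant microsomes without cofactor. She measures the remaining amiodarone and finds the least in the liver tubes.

Subtracting the third set from both others assumes that the preparations lose equal amounts of drug by non-metabolic routes. With hydrophobic drugs, these losses can lie tens of percentage points apart despite identical glassware and protein concentration. The subtraction could therefore manufacture all the apparent liver turnover. Her liver data establish recovery alone and support no estimate of metabolism, however preliminary.

A sound design pairs each source with its own no-NADPH tubes. It also includes a microsome-free blank and non-expressing host microsomes with NADPH. Parent is measured at time zero and at every sampling time, using one extraction procedure. Within each pair, subtract parent remaining with NADPH from parent remaining without it, divide by starting parent, and multiply by 100. A difference within replicate scatter is unresolved.

When background rivals depletion, quantify desethylamiodarone against an authentic standard, correct for any present in the controls, and compare formation during the linear interval.

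Unequal background loss is sparsely documented and its cause is uncertain, so measure it for each preparation before sharing any control.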